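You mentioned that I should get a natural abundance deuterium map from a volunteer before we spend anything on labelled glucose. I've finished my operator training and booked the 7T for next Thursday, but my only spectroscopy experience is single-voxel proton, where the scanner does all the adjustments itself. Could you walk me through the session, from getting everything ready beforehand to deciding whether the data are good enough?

Rehearse on a phantom before Thursday, since you will probably set the deuterium frequency and power yourself. Use saline with about 1% heavy water, sweep the voltage at a TR of at least 2 seconds to find 90 degrees, and save the protocol. Confirm ethics cover, screening, coil SAR settings and raw data export, and ask an experienced colleague to attend.

Room lighting may add deuterium noise even when switched off, because its drivers can stay powered. With facilities' approval, compare phantom noise with lights on, switched off, and isolated at their breaker. If isolation is quieter, use it for all deuterium scans. Warn the volunteer, keep monitoring and safety systems running, and restore the lights before bringing them out.

Assuming a brain study, take proton localisers and shim, aiming for a water linewidth below about 30 to 40 Hz. Keep that shim, switch to deuterium near 45.7 MHz, and centre the water peak in an unlocalised FID. Check a few voltages around your phantom value.

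For 3D CSI, start with 20 mm voxels, a TR of 350 ms, a 70 degree flip, 2.5 kHz bandwidth and 512 points, using weighted averaging for 10 to 15 minutes. Run it twice, then record noise with transmit off.

Expect one water peak per voxel. I would go ahead with SNR around 10 or better in your target region, linewidths below about 20 Hz, and repeats agreeing within roughly 10 to 15%, since the metabolites will be weaker than water.

If the unlocalised peak is missing, check frequency, coil selection and connections using the phantom. If only the map is weak, try 25 mm voxels, which nearly doubles their volume.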